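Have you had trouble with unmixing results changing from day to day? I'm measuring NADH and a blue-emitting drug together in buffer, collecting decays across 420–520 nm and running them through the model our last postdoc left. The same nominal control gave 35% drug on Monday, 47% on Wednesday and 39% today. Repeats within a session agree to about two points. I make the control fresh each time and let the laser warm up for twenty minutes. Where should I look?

My best bet is the control itself, particularly the NADH stock, with instrument timing drift a close second. Tight repeats show that photon noise is not the problem, but a fresh control and a new session change the chemistry and the instrument together.

NADH degrades in solution, faster in acidic or phosphate buffer, and losing it raises the apparent drug fraction. Weighing small amounts of the hygroscopic powder adds scatter too. Make the stock in Tris at about pH 8, keep it cold and dark, and set its concentration from absorbance at 340 nm, using 6,220 per molar per centimetre. An A260/A340 ratio much above 2.3 suggests degradation. Check the drug stock by absorbance as well, especially if it could precipitate on dilution from DMSO.

Timing matters because free NADH has a lifetime of only about 0.4 ns, so a shift of tens of picoseconds can bias a model with fixed references. Record the instrument response with a scattering sample each session, align the data to the model's time zero, and try an hour's warm-up. After that, look at temperature and pH, since NADH dims as it warms and the drug's emission may depend on pH. Hold the cuvette at 25 °C and measure the buffer's pH.

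To tell these apart today, overlay the three days' raw data. Shifted rising edges point to timing, while matching edges with different proportions of the two components point to preparation. Also shift Monday's data by 50 ps and rerun the model to see how much the answer moves. Next session, measure buffer, each pure component and three controls from independently made stocks. Disagreement among the controls implicates preparation, whereas misassigned pure samples implicate the instrument or old references.

If the model remains sensitive, fit the mixtures by non-negative least squares against same-day pure references of known concentration, plus the blank. That takes only a few extra measurements and cancels most instrument drift.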